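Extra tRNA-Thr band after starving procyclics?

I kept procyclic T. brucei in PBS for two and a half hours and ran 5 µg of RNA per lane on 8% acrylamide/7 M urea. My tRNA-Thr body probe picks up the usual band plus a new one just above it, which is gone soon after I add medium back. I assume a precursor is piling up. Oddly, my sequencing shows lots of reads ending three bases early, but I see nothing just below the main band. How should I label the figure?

Best answer: Your upper band is probably those shortened molecules. On this gel, CCA-less tRNA-Thr from starved T. brucei runs above intact tRNA, although it is three nucleotides shorter. Position alone cannot identify such close bands.

Confirm it by deacylating the RNA and treating half with CCA-adding enzyme, CTP and ATP. The upper band should survive deacylation, then drop to the mature position when its tail is rebuilt. A precursor would instead bind leader or trailer probes. If repair agrees with your reads and refeeding, label the upper band "CCA-less" and quantify it as upper/(upper + lower).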